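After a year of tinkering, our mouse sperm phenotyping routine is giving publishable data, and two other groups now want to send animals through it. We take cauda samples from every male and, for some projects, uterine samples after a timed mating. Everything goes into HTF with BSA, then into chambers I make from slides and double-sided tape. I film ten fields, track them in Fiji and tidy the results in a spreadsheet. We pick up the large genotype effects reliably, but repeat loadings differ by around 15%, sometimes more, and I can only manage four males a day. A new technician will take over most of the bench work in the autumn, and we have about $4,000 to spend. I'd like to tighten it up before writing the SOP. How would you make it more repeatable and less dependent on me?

I'd replace the tape chambers first, since uneven depth and drift probably explain much of that 15%. Allow roughly $1,500 for commercial 100 µm chambers, $1,500 for a 37°C stage if needed, and the rest for consumables.

Fix the swim-out at 10 minutes, dilute to 2 to 4 million/mL, mix gently before each wide-bore loading, and film within two minutes. Record 200 cells in each of two loadings at 60 frames per second.

Standardise time after mating. Ejaculated sperm often stick to glass by their heads despite BSA, mimicking poor progression, so test chambers with a fresh uterine sample before buying. If over about 10% stick, try a dried agarose film on both faces and recheck. Exclude attached tracks and report their fraction.

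Batch the tracking with a locked TrackMate script that also replaces spreadsheet editing, so your technician only collects and films.

Before writing the SOP, both load five shared samples in duplicate, aiming for agreement within 10%. If refilming one loading varies as much as reloading, count more cells.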